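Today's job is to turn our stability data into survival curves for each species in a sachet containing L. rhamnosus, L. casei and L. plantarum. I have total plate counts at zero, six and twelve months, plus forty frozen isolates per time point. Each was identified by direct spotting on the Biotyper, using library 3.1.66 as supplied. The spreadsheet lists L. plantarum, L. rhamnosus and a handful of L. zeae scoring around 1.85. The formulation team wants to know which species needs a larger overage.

Each point on a curve will be the total count multiplied by that species' share of the colonies, so it matters where I put the L. zeae rows. Folding them into their nearest relative, L. casei, would be easy. On this setup, however, such weak matches are usually L. rhamnosus, even when other colonies on the plate match it correctly. Thirteen library entries do not guarantee recognition. I could end up understating L. rhamnosus and drawing a curve for L. casei without ever having recovered it.

Before fitting anything, I will thaw those isolates and test them with L. rhamnosus primers, including a known positive and L. zeae, L. casei and L. paracasei as negatives. My expectation rests on limited evidence, so rows move only after an independent assay agrees. Negatives with amplifiable DNA go on to L. casei and L. paracasei assays.

If no L. casei remains, I still cannot enter zero. Detecting a fraction p with 95% probability takes ln(0.05)/ln(1−p) random picks, so forty only covers shares above roughly 7%. I will check pooled growth and the powder by PCR.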